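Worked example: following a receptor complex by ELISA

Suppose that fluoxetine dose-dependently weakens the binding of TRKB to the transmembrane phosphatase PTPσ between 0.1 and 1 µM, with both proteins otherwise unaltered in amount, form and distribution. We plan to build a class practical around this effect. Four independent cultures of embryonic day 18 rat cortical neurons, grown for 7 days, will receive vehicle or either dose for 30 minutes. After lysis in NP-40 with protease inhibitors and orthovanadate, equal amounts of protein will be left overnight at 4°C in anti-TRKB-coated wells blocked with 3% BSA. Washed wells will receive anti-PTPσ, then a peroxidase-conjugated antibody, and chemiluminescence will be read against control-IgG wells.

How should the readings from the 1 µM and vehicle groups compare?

I am measuring the PTPσ that stays attached to captured TRKB, so I want to know whether anything besides their association differs between treated and vehicle wells. If fluoxetine caused PTPσ to shed its ectodomain or leave the surface, I could lose signal without any change in binding. But both proteins are taken to be unaltered in amount, form and distribution, which excludes that explanation. Equal protein loading should also give comparable TRKB capture.

I next wonder whether the difference survives the night, since lysis dilutes away the drug. To erase the effect, the separated partners would have to reassociate until both lysates held the same amount of complex. Solubilization takes them from a crowded membrane into dilute detergent micelles, which makes extensive reassociation unlikely. Some existing complexes will fall apart during incubation and washing, but with identical handling and little drug remaining, I expect a similar fractional loss in both groups. That would reduce the signal while preserving the order.

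Finally, control-IgG wells may not reproduce the background of anti-TRKB wells exactly. Any remainder should be similar for both lysates, so it would cancel in a difference and somewhat understate a percentage decrease. It would hide the effect only if it swamped the specific signal, and nothing here suggests that.

I therefore expect the 1 µM wells to give less chemiluminescence than the vehicle wells after background subtraction, with 0.1 µM in between and the control-IgG wells lowest. The information given does not fix the size of the drop, but the class can read it as less PTPσ associated with TRKB after fluoxetine.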